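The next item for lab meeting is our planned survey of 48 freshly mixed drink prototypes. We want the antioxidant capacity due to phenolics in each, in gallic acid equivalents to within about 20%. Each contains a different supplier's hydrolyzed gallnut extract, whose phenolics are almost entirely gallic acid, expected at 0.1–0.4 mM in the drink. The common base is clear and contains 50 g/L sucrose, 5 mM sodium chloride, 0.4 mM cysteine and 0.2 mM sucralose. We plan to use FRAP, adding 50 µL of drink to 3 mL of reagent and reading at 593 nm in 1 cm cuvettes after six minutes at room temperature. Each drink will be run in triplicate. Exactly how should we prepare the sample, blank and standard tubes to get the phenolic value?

The obvious plan is to use gallic acid standards in water and subtract a base blank, so let's see whether that holds. We dilute the drink 3,050/50 = 61-fold into acetate buffer at pH 3.6. Sucrose is nonreducing and will barely hydrolyze in six minutes, while sucralose and this little chloride should do nothing. The extracts are almost entirely gallic acid, so the choice of standard is sound.

That leaves cysteine, which is at least as concentrated as our analyte. Alone, it reduces FRAP reagent fairly sluggishly, so its blank could look reassuring. However, iron oxidizes gallic acid to semiquinone and quinone products, which thiols can reduce or add to, regenerating phenols that reduce more iron. We therefore risk extra signal that appears only when both are present. A base blank cannot subtract that, and we can't assume it stays under 20%.

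Could we use standard additions? The extra signal may vary with the ratio of cysteine to gallic acid, making extrapolation unreliable. Since every drink is fresh and shares the same base and phenolic, calibrating in that base should reproduce the interaction directly.

So we'll make the standards in complete base, cysteine included. We dissolve 18.8 mg of gallic acid monohydrate in 10 mL of water (18.8 mg ÷ 188 g/mol ÷ 0.010 L = 10 mM). We bring 0, 5, 10, 20, 30, 40 and 50 µL portions to 500 µL with water, then add 500 µL of double-strength base. Each 10 µL contributes 10 mM × 10/1,000 = 0.1 mM, so the series spans 0 to 0.5 mM.

Every tube gets 3 mL of fresh FRAP reagent. Sample tubes receive 50 µL of undiluted drink, standard tubes 50 µL of standard, and blanks 50 µL of the zero standard, all in triplicate. We read each at 593 nm at six minutes, subtract the blank from samples and standards alike, and interpolate without forcing a straight line. That gives gallic acid equivalents in the drink with no dilution correction.

We can be fairly confident of meeting 20%. Our one precaution is to mix standards and drinks in the same session, because cysteine oxidizes on standing.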